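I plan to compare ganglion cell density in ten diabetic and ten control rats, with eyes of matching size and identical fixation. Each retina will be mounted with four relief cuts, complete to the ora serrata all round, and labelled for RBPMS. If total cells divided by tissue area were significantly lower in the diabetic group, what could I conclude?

Dividing by each specimen's own area makes me ask whether preparation has left different parts of different specimens. An average shifts when an unusual portion is discarded unequally. In retinal mounts, that portion is the thinly populated edge, whose removal raises density and lowers totals.

Yours, however, reach the ora serrata, the retina's natural boundary, on every side. Relief cuts open the tissue without removing it, so every outline covers the same anatomy.

You could conclude that the diabetic rats have fewer labelled ganglion cells per unit of retina. Use whole-mount density as planned, leaving the empty gaps out of the area, and report the difference with its confidence interval, treating each animal as one observation.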